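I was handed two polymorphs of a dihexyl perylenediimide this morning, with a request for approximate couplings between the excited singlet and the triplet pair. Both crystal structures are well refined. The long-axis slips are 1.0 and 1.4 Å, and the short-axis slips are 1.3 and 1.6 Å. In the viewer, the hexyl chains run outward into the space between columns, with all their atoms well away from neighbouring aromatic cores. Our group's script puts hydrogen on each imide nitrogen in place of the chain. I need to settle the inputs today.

Does the script throw away anything the coupling depends on? It would if part of a chain lay over the partner's π core. That tends to happen at a long-axis slip near 3 Å with very little sideways displacement. Deleting such a contact can change the coupling up to about twofold while hardly moving the excitation energies, and I would then need at least ethyl.

My long-axis slips are much shorter, though, and I have already seen that the intact chains stay clear of the cores in both forms. There is no contact to lose, so I will use the hydrogen caps.

I will keep each crystal's slips and spacing and compute the ground, excited singlet, triplet, cation and anion monomer states with CASSCF(8,8). Both charge-transfer configurations get mixed into the singlet excitations and, separately, into the triplet pair. Then I will evaluate the coupling for the bright and dark excitons. I will report the values as approximate, as requested, and leave the polymorphs unranked if they are only a few meV apart.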